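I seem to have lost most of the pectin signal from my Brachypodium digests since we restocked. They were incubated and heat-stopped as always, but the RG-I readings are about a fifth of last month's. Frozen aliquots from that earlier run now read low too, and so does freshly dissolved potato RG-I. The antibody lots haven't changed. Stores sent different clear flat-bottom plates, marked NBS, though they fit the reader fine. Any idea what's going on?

It's almost certainly the plates. NBS is Corning's non-binding surface, a hydrophilic treatment designed to stop molecules from sticking, so most of your pectin is probably leaving with the first wash. That explains why the old aliquots and fresh potato RG-I have dropped along with the new digests, which are very likely fine.

Reorder the exact plate you used last month, taking the product number from an old sleeve or order record. Failing that, borrow a high-binding polystyrene ELISA plate, such as Nunc MaxiSorp or Costar high-binding. Polysaccharides adsorb differently to different surfaces, so the original type gives the best comparison with your earlier data.

To confirm it, coat a few columns of each plate type with a dilution series of potato RG-I, starting at your usual concentration, plus one old digest, one new digest and buffer blanks. Process them together with the same reagents. The signal should return on the binding plate and stay low on the NBS one.

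If both read low, look at whatever else was restocked. Mix a little diluted conjugate with TMB, which should turn blue promptly. If it is sluggish, try another bottle of substrate, then fresh conjugate, and check for azide in the diluent, since it inhibits HRP. If it colours well, remake the coating buffer and compare any new blocker or wash buffer with the old, changing one at a time.

Rerun everything measured on the NBS plates rather than multiplying by five, because the loss is unlikely to be equal across samples. Longer coating or more antigen won't reliably rescue them either. Keep the digests frozen meanwhile, and ask stores to mark your plate order as no substitutions. The NBS plates are still useful for preparing dilutions, but label the box so nobody coats them by mistake.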